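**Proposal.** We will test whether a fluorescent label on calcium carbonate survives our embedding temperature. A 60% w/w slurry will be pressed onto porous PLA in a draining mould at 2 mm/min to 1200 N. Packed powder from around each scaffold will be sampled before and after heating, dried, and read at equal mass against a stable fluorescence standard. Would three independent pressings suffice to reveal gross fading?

**Review.** Instrument drift would ordinarily be my concern, but the standard corrects for it.

The plan does compress a dense suspension slowly while its liquid escapes. That can keep solids out of a porous body, probably by thickening the mixture before it enters, and at this speed the scaffolds may well be sparsely coated. To bias a result, however, the shortfall must affect what is measured. These readings come from a fixed mass of the surrounding powder, which is plentiful and goes through the oven however little enters the pores.

Three pressings are reasonable for detecting a large loss. Keep the press settings as written, and report the ratio of fluorescence after heating to that before for each one.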